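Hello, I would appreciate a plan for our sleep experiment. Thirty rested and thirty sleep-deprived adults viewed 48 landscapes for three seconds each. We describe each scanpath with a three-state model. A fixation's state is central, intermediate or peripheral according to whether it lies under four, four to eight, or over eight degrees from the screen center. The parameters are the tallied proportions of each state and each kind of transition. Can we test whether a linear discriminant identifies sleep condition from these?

A hasty result could overstate the evidence by letting held-out people influence training, or by treating one person's 48 trials as independent. Both are avoided by an ordinary, careful cross-validation and permutation test.

With state models of brief scanpaths, I also check how the parameters were obtained. When hidden states are learned from random initial values, a new seed can change the features and the verdict, and the whole analysis must be repeated across seeds. Your states follow from fixed distance cutoffs, and your parameters are tallies. Recomputing them would return exactly the same numbers, so you can calculate them once and proceed.

1. Build the feature table, with one row per participant and landscape and the states always in the same order.

2. Keep the classifier small, since each landscape supplies just 60 scanpaths. Begin with the first principal component, and use nested cross-validation if you want to consider others.

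3. Cross-validate each landscape using folds settled in advance. Compute scaling, components and the discriminant from the training participants only. Scale the rested and deprived groups together. Take mean accuracy across landscapes as your primary statistic.

4. Permute sleep labels among participants 2,000 times, so that each person carries one label through all landscapes, and repeat step 3 each time. Calculate p = (1 + b)/2,001, where b counts the permuted means at least as high as the real one.

5. Check that the permuted means center near 50%. If they are far higher, inspect the pipeline for leakage.

6. Report mean and median accuracy, empirical chance and the p-value. If you test the median, compare it with the permuted medians.

I would also compare fixation counts and durations, because sleep loss could affect gaze in ways these three zones miss. You can then interpret the single permutation result in the normal way.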